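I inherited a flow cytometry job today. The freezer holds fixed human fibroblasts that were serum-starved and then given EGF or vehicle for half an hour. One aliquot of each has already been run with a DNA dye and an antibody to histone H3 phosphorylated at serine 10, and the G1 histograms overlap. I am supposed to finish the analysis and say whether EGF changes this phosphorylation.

These histograms arise from antibody binding, and dimethylated lysine 9 blocks many H3S10ph antibodies. In starved fibroblasts, EGF's detectable effect falls on those methylated tails, so overlap could conceal a response. I will stain spare aliquots for H3K9me2S10ph and conventional H3S10ph in parallel. First, the dual-mark antibody must bind only its target among unmodified, K9me2, S10ph and K9me2S10ph peptides. Within G1 singlets, I will divide background-corrected median fluorescence by the vehicle average, separately for each antibody. Reports from different labs conflict, so I need both stains to check our cells.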